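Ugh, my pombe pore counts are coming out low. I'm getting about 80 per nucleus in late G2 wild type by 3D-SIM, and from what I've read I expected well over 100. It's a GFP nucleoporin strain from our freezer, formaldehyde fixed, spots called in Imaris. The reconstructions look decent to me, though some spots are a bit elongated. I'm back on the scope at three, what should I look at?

My best bet is that neighboring pores are being counted as one, though your marker may also contribute. SIM resolves about 120 nm laterally and 300 nm axially, so undercounting by roughly 10 to 30% is normal. Elongation in z is expected, but elongation in varying xy directions suggests merged pairs.

I'd check these in order:

- Before three, overlay the Imaris calls on five nuclei. If visible pairs get one call or dim spots are missed, try diameters of 0.12 µm in xy and 0.3 µm in z, then lower the quality threshold until calls start appearing off the envelope. Elongated spots with twice the usual integrated intensity are probably doublets.
- Confirm which nucleoporin is tagged, and whether your expected number used the same one or was corrected for undercounting. In pombe, different tagged nucleoporins can give consistently different counts even at similar brightness, for unclear reasons, so 80 could be your marker's baseline. Image another tagged strain alongside if one is growing.
- At the scope, compare live and fixed cells from the same culture. If live counts are higher, shorten fixation to about 10 minutes in fresh, methanol-free formaldehyde. Bright clumps and bare patches in live cells suggest clustering from the tag or background.
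- If spots all stretch the same way or flare in z, check 100 nm beads and adjust the oil or correction collar.

Take 125 nm steps past both nuclear poles, and choose unseptated, mononucleate cells around 12 to 14 µm long, since 80 is plausible in early G2. If everything checks out, report resolved spots per nucleus, name the marker, and normalize comparisons to a same-marker control in each experiment. Use expansion microscopy if you need absolute numbers.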